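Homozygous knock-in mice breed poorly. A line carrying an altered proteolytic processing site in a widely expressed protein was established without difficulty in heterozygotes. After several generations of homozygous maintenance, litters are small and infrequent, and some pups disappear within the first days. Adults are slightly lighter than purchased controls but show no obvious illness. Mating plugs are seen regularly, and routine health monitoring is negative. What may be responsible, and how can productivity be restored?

Inbreeding depression or drift is the leading suspect, although impaired processing could itself reduce fertility, lactation or pup survival. Backcross to fresh stock of the parental strain for two or three generations, then maintain the line through heterozygotes. Recovery in the new homozygotes implicates background.

If problems persist, these comparisons locate the defect:

- Cross each homozygous sex to wild type. If only females perform poorly, use heterozygous dams with homozygous males.
- Genotype heterozygous intercross litters at birth and weaning. Consistently fewer than 25% homozygotes indicates reduced viability.
- Check newborns for milk spots. Rescue by fostering points to the dam.

Meanwhile, use young breeders, breeder diet and ample nesting material, minimize disturbance, and freeze sperm. Reassess weight against wild-type littermates, since purchased controls differ in background and rearing.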